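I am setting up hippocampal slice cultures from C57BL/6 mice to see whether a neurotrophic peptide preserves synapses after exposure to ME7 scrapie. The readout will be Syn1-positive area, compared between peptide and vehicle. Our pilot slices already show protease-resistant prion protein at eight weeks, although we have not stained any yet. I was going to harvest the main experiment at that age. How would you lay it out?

Start from the time when ME7-infected C57BL/6 mice lose hippocampal synapses, and pilot harvests around and beyond it. Detectable prions do not establish damage, because wild-type slices can degenerate as slowly as the animal. In CD1 cerebellum with RML, load plateaus at around eleven weeks, yet protection is best judged at 20–24 weeks. Those dates do not transfer to your system, and even the animal's timing is only a first estimate. Check that your cultures last long enough, and test the peptide once untreated infected slices clearly fall below age-matched mocks.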